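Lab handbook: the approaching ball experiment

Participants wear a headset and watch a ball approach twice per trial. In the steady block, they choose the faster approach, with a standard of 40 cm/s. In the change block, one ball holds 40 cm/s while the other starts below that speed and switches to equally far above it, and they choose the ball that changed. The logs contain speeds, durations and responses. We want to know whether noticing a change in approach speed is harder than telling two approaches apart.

1. Express every change trial as d = end speed − 40. This choice matters most. A ball going from 32 to 48 cm/s can be identified because it starts or finishes 8 cm/s away from the other ball, without its 16 cm/s step being seen.

2. Express steady trials as Δ = test speed − 40. Use world speeds in both blocks, because retinal speeds grow during an approach and form a different scale.

3. Fit each participant's accuracy against d and Δ, and read both curves at 75% correct. Thresholds taken at different accuracies are not comparable.

4. Plot d/40 beside Δ/40. The ball above scores 0.20, whereas its full step over its starting speed would give 0.50 for identical performance.

5. List full steps as a labelled secondary analysis. An equally sensitive person looks about 1.4 to 2 times worse on that scale, so a deficit found only there does not establish poorer sensitivity.

6. Estimate d/Δ within participants, with a confidence interval. Assuming equal, independent Gaussian noise on all speed estimates, comparing end speeds predicts 1, and comparing the changes within approaches predicts 0.71. An interval wholly above 1 suggests a cost that scoring cannot explain.

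7. Interleave equal-speed catch trials in the steady block, with one ball travelling longer and farther, because distance or duration can stand in for speed. Run a binomial test against 50%. Favouring the longer approach suggests reliance on distance, and avoiding it suggests reliance on duration.

8. Word conclusions cautiously. Evidence on people's actual strategies is thin, and equal thresholds do not prove that they compared endpoints. To test perception of the step itself, vary base speeds between approaches until that comparison is useless.

9. Recheck the design before reusing this entry. The doubling vanishes for steps starting at the standard, and the end-speed account does not directly cover single approaches or widely varied base speeds.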